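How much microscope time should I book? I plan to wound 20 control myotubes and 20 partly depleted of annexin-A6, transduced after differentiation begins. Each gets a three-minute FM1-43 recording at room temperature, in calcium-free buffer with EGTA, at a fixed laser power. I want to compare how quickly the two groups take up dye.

A short recording would need a longer booking if it stood in for a later outcome, because promising starts can come to nothing. Pancreatic organoids, for instance, can shed their duct markers without fully switching on digestive enzyme genes.

In repair assays after partial knockdown, about half the traces can be ambiguous and conceal failures. Reports are mixed, so people measuring repair should check by relocating cells on a grid after an hour.

But that error needs some apparent recovery to overrate. Resealing requires calcium, and your buffer has none, so you are directly measuring entry through open wounds. Forty recordings take two hours. Book about three to allow for setup and finding cells, and compare the uptake curves as planned.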